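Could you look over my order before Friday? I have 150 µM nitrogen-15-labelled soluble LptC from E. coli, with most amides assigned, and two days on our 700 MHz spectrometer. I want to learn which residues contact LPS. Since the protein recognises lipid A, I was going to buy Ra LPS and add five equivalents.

Order smooth LPS instead. Its O-antigen helps disperse the lipid A your protein recognises, whereas rough forms such as Ra can appear inactive even with detergent.

Record a reference, then titrate without detergent from 0.1 towards 0.8 mg/mL. Look for small shifts that cluster on the structure, and expect no plateau. Before every addition, divide peak heights by their reference values. Pause if they collapse broadly, as some proteins lose whole domains at 0.2–0.5 mg/mL, probably on micelles. This advice rests on one laboratory-purified serotype, so try your commercial batch on one aliquot first.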